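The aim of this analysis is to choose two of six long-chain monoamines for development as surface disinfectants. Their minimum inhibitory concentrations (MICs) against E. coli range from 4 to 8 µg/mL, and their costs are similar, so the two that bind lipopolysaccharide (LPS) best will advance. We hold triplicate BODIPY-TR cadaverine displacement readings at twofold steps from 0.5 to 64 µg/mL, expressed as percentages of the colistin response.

Selection will rest on rising responses at matched molar concentrations, starting with readings between one eighth of the MIC and the MIC. From about twice the MIC, fluorescence can fall, probably through probe quenching in mixed amine–LPS micelles, so ranking at 64 µg/mL could eliminate our best binder. LPS-free controls cannot exclude this.

Because evidence for that threshold is limited, we will locate each curve's peak individually. Points declining beyond replicate error will be reported but left out of fits, and no peak will count as saturation. The two strongest responders within the shared rising range will advance.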